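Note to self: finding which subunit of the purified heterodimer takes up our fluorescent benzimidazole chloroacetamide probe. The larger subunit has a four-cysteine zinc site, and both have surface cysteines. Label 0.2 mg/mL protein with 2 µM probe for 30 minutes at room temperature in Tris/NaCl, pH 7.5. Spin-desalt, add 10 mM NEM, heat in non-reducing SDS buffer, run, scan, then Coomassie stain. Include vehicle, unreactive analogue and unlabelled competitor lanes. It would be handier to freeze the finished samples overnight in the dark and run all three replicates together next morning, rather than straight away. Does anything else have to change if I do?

For a heterodimer of perhaps 50 to 100 kDa, 0.2 mg/mL is about 2 to 4 µM. The probe is therefore at most roughly equimolar with protein, and is outnumbered by cysteines, which probably total some tens of micromolar.

Could leftover probe label the wrong subunit during the extra hours? Denaturation exposes the four zinc ligands, which could make the larger subunit a misleading target. However, desalting should reduce free probe to around a tenth of a micromolar, and NEM arrives at 10 mM before heating. Even if all the probe travelled through the column bound to protein, NEM would exceed it five thousandfold, and maleimides react with thiols much faster than chloroacetamides do. Newly exposed cysteines should be capped almost immediately.

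Might the NEM run out? It exceeds protein thiols by a hundredfold or more, and the sample buffer contains no reductant to consume it. Hydrolysis and reaction with Tris are slow beside thiol capping. By the time the samples enter the freezer, its work is finished, so later decay hardly matters.

Could the attached label move or disappear? A chloroacetamide forms a stable thioether with cysteine, and a bond that survives heating in SDS is very unlikely to fail during one frozen night. NEM adducts can reverse slowly, but negligibly under these conditions, with almost no free probe available to replace them. Darkness deals with photobleaching, while capped thiols leave little opportunity for new disulfides to link the subunits.

Physical losses look equally small. The protein is already denatured, with SDS in roughly a fifty- to hundredfold excess by weight, so there is no native structure for freezing to damage. Any SDS that precipitates in the cold redissolves during ordinary thawing and mixing. The control lanes share the same storage, and running the replicates together should make their intensities easier to compare.

Nothing else has to change. Freeze the finished samples in the dark and run all three replicates the next morning.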